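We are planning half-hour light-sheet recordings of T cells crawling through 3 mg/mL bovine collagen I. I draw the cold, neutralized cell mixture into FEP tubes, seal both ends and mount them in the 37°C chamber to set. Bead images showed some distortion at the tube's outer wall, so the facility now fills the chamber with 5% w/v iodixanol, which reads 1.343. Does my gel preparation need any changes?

Your preparation can stay as it is. Iodixanol matters for gelation when it is dissolved in the collagen mixture before fibrils have assembled. There, a concentration as low as 3% can leave the sample fluid at 37°C, and you would have to let it set before exposure. Your tubes are sealed, however, and iodixanol does not pass through FEP. The chamber liquid never reaches the collagen.

Neutralize on ice at 1x salt, add the T cells in their normal medium, and fill and close the tubes as you always do. Mount them in the warm chamber and allow the customary 30–60 minutes for setting. Look for the usual turbidity, then align the light sheet and use your bead sample to confirm that the wall distortion has improved.

After that, go ahead with the recordings. There is no reason to set the tubes in a separate bath or to move to a photocrosslinked matrix, and you can interpret the tracks as migration through an ordinary fibrillar collagen gel.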